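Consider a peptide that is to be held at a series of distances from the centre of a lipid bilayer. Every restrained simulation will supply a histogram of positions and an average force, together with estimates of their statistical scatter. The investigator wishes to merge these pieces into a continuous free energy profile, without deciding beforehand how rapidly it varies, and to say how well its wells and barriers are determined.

Gaussian process regression suits this task, provided the noise is learned together with the kernel. Equating noise with the measured scatter seems natural, yet it can make the learned length scale collapse. For nonaarginine at a bilayer, with a squared exponential kernel, diagonal noise and leave-one-out scoring, the penalty is approximately sixfold in profile error. Probably the scatter omits mismatch between model and data, leaving the kernel to chase residuals, though underestimated or correlated sampling error is also possible. Inferring the noise works in either event.

To the kernel covariance of values and derivatives, add σf² on the diagonal for histogram energies and σd² for forces. Integrate out each window's offset. Sample the logarithms of σf, σd, the length scale and the amplitude using the leave-one-out score plus broad log priors. Average the resulting profiles, counting variation both within and between draws, and expect somewhat optimistic error bars.

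In other systems, fixed noise should be kept only when otherwise identical fits with fixed and inferred noise agree, avoid collapse and match a well-sampled weighted histogram profile. As standard practice, sample all four parameters.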